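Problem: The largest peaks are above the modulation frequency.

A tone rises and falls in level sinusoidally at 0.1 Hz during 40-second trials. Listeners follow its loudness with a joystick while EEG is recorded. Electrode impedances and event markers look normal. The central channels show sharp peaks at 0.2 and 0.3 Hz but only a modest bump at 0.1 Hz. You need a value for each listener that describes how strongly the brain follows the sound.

Likely cause: Continuous rating of such a slow stimulus can add power and phase locking at the harmonics with little effect on the fundamental. The customary sum of peaks could therefore mostly measure the joystick task. In addition, each rise in loudness can evoke a transient of about 0.5 to 2 seconds, whose repetition resembles an oscillation in the spectrum.

Remedy: Score 0.1 Hz alone, however sharp the other peaks are.

1. Record the same tones with the joystick put away. Keep the high-pass cutoff at about 0.02 Hz or lower in both conditions.
2. Inspect the waveforms for transients, and clean all conditions identically. Smooth the trial, s0, with a 0.5-second moving mean to make s1. Pass s1 through a 2-second median filter and then a Gaussian filter (1-second full width at half maximum) to make s2. Retain s0 − s1 + s2. Any adjusted windows must remain much shorter than a cycle.
3. Choose the channels beforehand, such as average-referenced Cz and its neighbors. Fourier transform each full trial and average the log power across trials, giving L(f).
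4. Compute L(0.1) − [L(0.075) + L(0.125)]/2. These flanking frequencies are the adjacent unpadded bins for 40 seconds.
5. Compute intertrial coherence, |mean(exp(iφ))|, from the phases at 0.1 Hz. Require coherence above a random-phase null and scores above zero across listeners.
6. Compare joystick and listening-only runs at each frequency. Admit a harmonic only if it survives in the listening-only runs, and measure it there.

If the fundamental disappears: This can happen with slow sound once transients are removed. Report no reliable response, and do not fall back on harmonics. Transients of interest can be measured separately in the time domain.

If you cannot record a control: Mark the fundamental as provisional, and report harmonics separately as possibly task-related.

Caution: This advice rests on limited evidence. Use step 6 to check whether rating alters your fundamental, and do not treat the score as a validated hearing measure.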